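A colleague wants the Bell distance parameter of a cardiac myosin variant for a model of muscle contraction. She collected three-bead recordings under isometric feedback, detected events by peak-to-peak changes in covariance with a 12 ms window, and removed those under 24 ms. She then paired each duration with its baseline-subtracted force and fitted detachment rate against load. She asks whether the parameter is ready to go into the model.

Covariance in feedback recordings can rise to the unbound level for a few milliseconds without myosin letting go. Her detector would score each rise as a detachment. These false endings add to the true rate and matter most at high load, where real detachment is slow. The curve flattens and the distance parameter comes out too small. Early fragments also have forces biased toward zero, because their baselines are sampled while myosin is pulling. Removing short events repairs neither error.

She should return to the unfiltered list and rejoin neighbors only where the gap is under two windows (24 ms) and motor-bead force fails to return to the baseline of nearby long unbound stretches. Next she should apply the 24 ms cutoff and remeasure forces, taking each baseline after the final detachment. She can then fit k(F) = k0 exp(−Fd/kBT), with resisting force positive, using the duration density k exp[−k(t − 24 ms)].

The gap limit is not a tested optimum. Before using d, she should report the fraction rejoined and compare fits with other limits and with no rejoining.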